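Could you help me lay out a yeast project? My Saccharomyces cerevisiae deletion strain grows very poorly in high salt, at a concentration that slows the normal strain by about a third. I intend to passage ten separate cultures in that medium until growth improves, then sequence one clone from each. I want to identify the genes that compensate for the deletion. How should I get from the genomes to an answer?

Passage several independent wild-type cultures in the same salt medium, and pick clones from them in the same way. Salt slows those cells too, so a gene could mutate in all ten of your lines without compensating for the deletion. Recurrence in both backgrounds is known for fliM in soft-agar selections of Listeria monocytogenes EGD-e. Your passaged controls will check for it in yeast, which freezer stock alone cannot do.

1. Sequence both sets of clones and both starting strains.
2. Compare the backgrounds by gene, because the exact substitutions may differ.
3. Sort the deletion lines' changes, including large deletions and copy-number changes, into pathways. Several rarely hit genes may converge on one way of offsetting the defect.
4. Give lower priority to genes also hit in wild type, but retain them, since true suppressors can help both strains.
5. Engineer a pathway candidate and any shared mutation, separately and together, into the unpassaged deletion strain. Put the shared one into wild type too.

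Measure the first growth curve in salt, before new mutants can take over, and credit the alleles that repair the deletion's growth defect.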